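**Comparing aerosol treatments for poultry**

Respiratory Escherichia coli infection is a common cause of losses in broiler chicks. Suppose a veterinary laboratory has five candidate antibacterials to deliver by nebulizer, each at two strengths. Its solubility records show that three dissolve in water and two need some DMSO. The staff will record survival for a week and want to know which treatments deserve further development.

Keep the water-soluble candidates in water. Adding DMSO to everything looks fair, but a solvent may alter a drug's effect more at one strength than another, and solvent-only controls cannot detect this. In mice, DMSO seems able to strip soluble silver compounds of most of their high-dose protection, so that more drug gives worse survival. The evidence is sparse, and chicks and other drugs need their own check.

Prepare the two remaining candidates in the lowest shared DMSO concentration that keeps their stronger doses dissolved. Run an infected sham for each vehicle at the same time. Then add bridging groups, which receive the soluble candidates in the DMSO vehicle at both strengths. When birds are limited, bridge the higher strength first.

Express every benefit as survival minus that of the matching sham. At each strength, subtract the benefit in water from the benefit in DMSO and calculate a confidence interval. If the vehicles disagree, rank candidates separately within each. A single vehicle becomes reasonable once a meaningful interaction has been excluded.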